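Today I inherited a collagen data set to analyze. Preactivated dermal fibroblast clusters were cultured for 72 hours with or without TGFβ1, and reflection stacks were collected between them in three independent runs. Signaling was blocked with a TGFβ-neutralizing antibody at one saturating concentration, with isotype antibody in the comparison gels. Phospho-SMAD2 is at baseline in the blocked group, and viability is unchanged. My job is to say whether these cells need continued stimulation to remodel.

Is one generous dose enough to interpret? It would worry me with a receptor kinase inhibitor such as LY2109761, which at around 20 µM can drive remodeling through MEK–ERK while SMAD and viability look reassuring. That is probably an off-target action of the small molecule. These gels were blocked with an antibody that binds the ligand outside the cell, and they contain no kinase inhibitor. The concern does not apply, and a saturating dose with an isotype control is a sound design. I will analyze it as it stands.

First, I will code the file names so that I am blind to treatment. I will place a cell-free region of the same size between each pair of clusters and average its intensity through the stack, after checking that acquisition settings match.

Second, I will average the pairs within each gel and the gels within each run. The run is my independent unit.

Third, I will confirm that TGFβ1 plus isotype, T, sits clearly above isotype without TGFβ1, C. Without that gap, a fractional inhibition would mostly reflect noise.

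Fourth, I will compute (T − D)/(T − C) for each run, taking D from the gels with TGFβ1 and neutralizing antibody. A value near one means that the stimulated remodeling was removed, and a value near zero means that it was untouched.

Finally, I will show all three values with their mean and spread, next to the SMAD and viability results. Those establish that the block worked and that cell loss does not explain a weaker signal.

If the antibody brings remodeling back to baseline, I will report that strong remodeling by these preactivated cells needs continued TGFβ under our conditions. If some remains, I will report how much. I see no reason to request more gels.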